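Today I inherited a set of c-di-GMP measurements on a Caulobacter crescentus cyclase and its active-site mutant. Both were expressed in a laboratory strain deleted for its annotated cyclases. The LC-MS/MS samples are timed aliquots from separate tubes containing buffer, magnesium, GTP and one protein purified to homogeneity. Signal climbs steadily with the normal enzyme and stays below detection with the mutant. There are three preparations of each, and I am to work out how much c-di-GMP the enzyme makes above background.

My first question is whether the mutant is a fair background. In living cells it might not be. A deletion strain can keep near-wild-type c-di-GMP, with possible sources including pseudogenes whose catalytic domains survive past a premature stop. Expressing a dead cyclase can then push that pool below detection. That evidence is from one strain, and other labs' experience is mixed, so anyone measuring cells should check with an empty-vector culture.

These samples, however, come from purified protein in a defined mixture. The tubes contain no cellular pool to suppress and no genome to supply another cyclase. The two proteins are also in separate tubes, so the mutant cannot pair with the active enzyme. It is a suitable negative control, and I can do the ordinary calculation.

1. I will convert peak areas to concentrations using the standard curve, correcting for dilution during quenching.

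2. I will plot concentration against time for each preparation and fit the early, linear portion. Fitting an intercept allows for any nucleotide present at the start.

3. I will use the mutant as background. Since it never reaches the detection limit, the amount above background at any time lies between the active reading minus that limit and the active reading itself. Where the signal is well above the limit, the correction is negligible.

4. I will divide each initial slope by the enzyme concentration to get product per enzyme per minute, stating that I counted monomers.

5. I will report the mean and spread of the three preparations, together with temperature, GTP concentration and enzyme concentration. The mutant will be listed as having no detectable activity, with the limit given.

That answers the question with the samples already in hand. I have no new strains to build, so I can start fitting this afternoon.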